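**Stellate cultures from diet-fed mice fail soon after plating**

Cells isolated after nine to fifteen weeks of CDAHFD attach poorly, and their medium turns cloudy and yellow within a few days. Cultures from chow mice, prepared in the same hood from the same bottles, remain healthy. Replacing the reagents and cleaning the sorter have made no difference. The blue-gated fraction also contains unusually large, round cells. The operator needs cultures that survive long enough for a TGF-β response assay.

**Likely cause.** Bacteria are probably entering with the liver, having crossed from the gut during the disease. Further cleaning cannot reach that source, and treating only the final medium leaves them unchecked throughout the isolation.

**Main remedy**

1. Supplement digestion, wash, gradient, staining and sorting solutions to 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Only the opening EGTA perfusion is exempt.
2. Continue antibiotics after plating, because the preparation may still not be sterile. Apply the same regimen to controls, as its effects over a week of culture have not been established.
3. Verify the fix on a single diet animal, with chow and buffer-only wells for comparison. Examine each daily. Follow up diet-only growth with 16S qPCR of liver tissue. Growth in the blank points to reagents or handling.

**Improving recovery**

4. Deliver 375 U/mL collagenase I plus 2 U/mL dispase in 50 mL at 6 mL/min, then hold the minced liver at 37°C for 25 minutes.
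5. Pellet for 15 minutes at 600 g and aspirate the fat. Replace any Gey's wash with PBS before loading the Nycodenz gradient.

**Handling the large cells**

6. Do not dismiss them because you expect fibrosis to deplete droplets. Fragile, lipid-rich cells that appear to be stellate make up roughly a third of this gradient fraction. Separate them from blue-only cells by their additional green signal under 488 nm light, taking the threshold from chow. Move antibodies out of that channel.
7. Use a 100 µm nozzle, 25 psi and linear 561 nm side scatter. Favor the middle scatter range, and confirm microscopically that droplets are well defined. Reject gates dominated by uniformly bright, opaque cells.
8. Complete the work within a day and seed from a chamber count, since event totals run high. Allow for about one cell in five being dead.
9. Assess macrophage content with a CD45, F4/80 and desmin co-stain before reporting purity.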